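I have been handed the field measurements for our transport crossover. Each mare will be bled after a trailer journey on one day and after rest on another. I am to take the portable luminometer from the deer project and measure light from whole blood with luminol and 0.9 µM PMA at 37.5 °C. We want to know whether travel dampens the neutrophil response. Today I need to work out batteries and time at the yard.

Everything depends on how long each tube needs. Deer peak at about 10–15 minutes, so half an hour would have served the last users. For horses in this mixture I should expect the top of the curve near 55 minutes.

Would pairing rescue a short run? I don't think so. If travel merely delayed the burst, a mare would read lower at minute 30 than on her rest day, and I would wrongly call that lost capacity.

I will therefore read every 5 minutes for a minimum of 90, and bring enough power to keep the block warm well beyond that. Tubes must stay dark and be started within half an hour of the draw, each with a buffer control.

The late peak isn't firmly established, so I will rehearse with a few mares on this equipment. If their highest readings come near the end, I will lengthen both sessions equally.

I also need a neutrophil count from every draw to divide the readings by, because travel can change cell numbers. I will model the full corrected curves, with a random intercept per mare and autoregressive errors within each run.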